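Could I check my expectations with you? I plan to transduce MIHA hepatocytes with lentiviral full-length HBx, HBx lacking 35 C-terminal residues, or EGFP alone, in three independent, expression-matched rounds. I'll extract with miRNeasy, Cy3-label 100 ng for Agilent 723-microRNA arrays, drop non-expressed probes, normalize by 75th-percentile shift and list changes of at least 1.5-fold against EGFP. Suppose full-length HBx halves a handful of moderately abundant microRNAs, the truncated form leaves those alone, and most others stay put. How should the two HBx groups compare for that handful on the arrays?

A transduced MIHA cell first experiences viral entry and integration, then accumulates HBx over the following days. The EGFP cell undergoes the same vector exposure, so that stress largely cancels. Mature microRNAs often persist for days inside Argonaute, which makes an early harvest liable to understate repression, but here the halving is taken to have occurred. A few minutes of washing will scarcely alter that pool, and the phenol and guanidine lysis reagent then stops turnover. The molecules measured should therefore represent the state of interest.

The main question is whether labelling, hybridization or normalization could create or hide a 1.5-fold change. Each microRNA is ligated to Cy3 and captured by its probe with an efficiency that depends on its sequence, but the same sequence meets the same bias in all three groups. Moderately abundant species also sit clear of background and saturation. To fall short of the cutoff, a true log2 change of −1 would have to shrink to less than 0.58 in magnitude, a loss of over 40 percent that is unlikely in this range. Likewise, a handful of changes will barely move the 75th percentile when most expressed microRNAs stay put. Noise may add marginal entries among faint probes, but is unlikely to mimic this pattern across three rounds.

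The handful should therefore read at roughly half the EGFP level with full-length HBx and near the EGFP level with truncated HBx. They should appear only on the full-length downregulated list, and be about twofold lower in the full-length group than in the truncated group, perhaps slightly less with array compression.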